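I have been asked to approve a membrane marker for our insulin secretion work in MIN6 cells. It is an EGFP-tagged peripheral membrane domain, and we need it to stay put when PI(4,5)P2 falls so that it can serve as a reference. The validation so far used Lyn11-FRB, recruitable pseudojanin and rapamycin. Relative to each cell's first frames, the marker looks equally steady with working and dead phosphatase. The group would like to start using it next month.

We will use this marker in cells without Lyn11-FRB, yet every validation cell contained it. Could the anchor have already driven off the lipid-sensitive portion? If so, a stubborn remnant would look like an excellent reference. The dead phosphatase cannot warn me, since it comes with the same anchor, and dividing by the first frames throws away the starting level.

So the starting level is what I need most. I will plate four conditions: marker only, marker with anchor, marker with anchor and phosphatase, and plain EGFP. Expression, DNA totals and hours after transfection must match. I will leave lipid probes out of these wells because they might dislodge the marker too.

For untreated cells, I will take the mean intensities at the membrane (M) and in the cytosol (C) and plot L = 100 × M/(M + C) as it stands. Any clusters the marker ordinarily forms are worth checking as well.

Next I need to ask whether the marker could visibly have failed. Complete detachment leaves 100 × L(EGFP)/L(baseline) percent. If the baseline were only a tenth above the EGFP floor, about 90% would remain, and I might have called that stable.

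An unchanged baseline well above the floor would let me accept the validation for changes lasting minutes. A reduced one means trying less anchor or a different tether, and repeating the test once localization is back and rapamycin demonstrably still releases a lipid probe. Little is known about which proteins suffer this effect, so I will not assume either outcome.

Because approval rests on a negative, I also want depletion that needs no anchor. I will give the marker some 14 hours with constitutively active 5-phosphatase IV, with inactive enzyme, or by itself. Sister wells must show a PI(4,5)P2 probe leaving and a phosphatidylserine probe staying. Loss confined to the active enzyme would count against the marker for long experiments, even if indirect. Should we need to know whether it binds the lipid directly, I will test PI(4,5)P2 vesicles with and without phosphatidylserine.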